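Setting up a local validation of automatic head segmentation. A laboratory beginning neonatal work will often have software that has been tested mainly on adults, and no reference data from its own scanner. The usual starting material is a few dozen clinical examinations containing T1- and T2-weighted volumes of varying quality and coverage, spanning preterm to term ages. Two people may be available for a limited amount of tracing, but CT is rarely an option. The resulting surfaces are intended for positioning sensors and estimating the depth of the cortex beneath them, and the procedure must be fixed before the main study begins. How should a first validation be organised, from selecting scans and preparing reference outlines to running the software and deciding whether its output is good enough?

Compare the software with manual tracings on about 12 scans spanning age and quality, excluding cropped or distorted scalps. Use four for tuning and eight for testing.

- Set tolerances first from the study's needs, for example mean scalp error below 1 mm and 95% of depths within 2 mm.
- Have both people independently trace skin and cortex around the sensor sites, blind to the software, overlapping on four scans to measure agreement. Without CT, treat scalp and skull as one layer.
- Run T1 alone, T1 with T2, and a simple thresholded T1 head mask, since adult contrast assumptions can fail in neonates. In FSL's betsurf, adding T2 can worsen the outer scalp, so keep it only if it clearly helps.
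- Inspect every surface, and report bias, 95th percentile and worst local error, and failures by age, since means hide bad patches.

Freeze the simplest adequate method before testing. If it fails, add manual correction and check it on fresh scans.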